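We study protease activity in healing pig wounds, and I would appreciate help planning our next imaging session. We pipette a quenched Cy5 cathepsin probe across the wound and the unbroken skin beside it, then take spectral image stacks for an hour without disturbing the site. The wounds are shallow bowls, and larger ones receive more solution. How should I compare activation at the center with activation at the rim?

Liquid will collect in the center, and even uncleaved probe emits some light. With a single dye spectrum, that pool would look increasingly active and the draining rim too quiet, despite first-frame subtraction. Uncleaved probe may have a distinct spectrum, which lets you fit it separately.

Lock the camera settings and capture the untreated site and the background support. The moment you apply probe, capture unbroken skin as your intact standard. When wound activation peaks, capture the most active tissue, away from the puddle, as your activated standard. Remove the corresponding autofluorescence from each standard.

Model every stack as a·Activated + u·Intact + b·Tissue + s·Background, with all weights at least zero. Total a alone for center and rim, take off the pre-probe totals, and divide by area and applied volume.

This shift isn't established across probes or instruments, so scale both standards to their peaks and check that they differ more than repeats do. Unbroken skin should gain little activated signal, and an inhibitor should reduce the wound's signal. If the standards look alike, settle for one dye spectrum, baseline subtraction and the inhibitor control.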